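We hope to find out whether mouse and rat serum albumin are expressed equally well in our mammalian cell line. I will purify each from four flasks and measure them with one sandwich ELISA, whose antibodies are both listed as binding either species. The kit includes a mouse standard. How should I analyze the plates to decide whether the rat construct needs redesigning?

Calibrate each albumin against its own intact, purified reference, made in your cells and quantified by A280. Good binding by the individual antibodies doesn't guarantee equal sandwich response. One such pair misreads ancestral spike severalfold against Beta, and although that isn't established for albumins, a similar bias would look just like poor expression.

Run both references as duplicate dilution series beside your samples, and verify recovery with a second known preparation of each. Read every flask from its own species' curve, and redesign the rat construct only if that yield is too low.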